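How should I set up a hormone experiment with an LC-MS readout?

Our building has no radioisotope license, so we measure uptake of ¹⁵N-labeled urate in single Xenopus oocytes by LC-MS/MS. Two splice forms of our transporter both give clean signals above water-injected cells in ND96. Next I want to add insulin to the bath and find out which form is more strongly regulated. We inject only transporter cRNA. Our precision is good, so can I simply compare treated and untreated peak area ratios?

That comparison could label a responsive splice form as unresponsive and put the two in the wrong order. You are relying on the oocyte's native insulin receptor, and the 2 mM K⁺ in ND96 can shrink a severalfold response to almost nothing. The loss happens in the living cell, so a precise instrument will just give you a reproducible false negative.

1. Make an isotonic K⁺-free bath containing 98 mM NaCl, 1.8 mM CaCl₂, 1 mM MgCl₂ and 5 mM HEPES at pH 7.4. Avoid KOH when adjusting pH or dissolving urate. A high-K⁺ bath is no substitute, because responses stay small.
2. Let the oocytes express in ND96, then rinse them into the new bath. Give insulin for 30 minutes and labeled urate for 60 minutes at 25°C, keeping K⁺ out of both stages. Cover 50 nM to 1 μM insulin and verify linear uptake in stimulated cells.
3. Repeat the layout in ND96. Each bath needs its own vehicle and water-injected groups.
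4. Wash, extract and convert peak area ratios to pmol per oocyte. Subtract the matching background to obtain basal uptake B and stimulated uptake S.
5. Tabulate S/B and S − B by splice form and bath. K⁺ removal can move the two baselines unequally, so the form with the smaller ratio may gain just as much urate.
6. Blot for phospho-Akt before accepting a flat result. Test whether 50 μM LY294002 removes most of the stimulation, including an inhibitor-only group because basal uptake falls too. Use OAT10 as a responder and URAT1 as a nonresponder, preloaded with their counter-anions.

State the bath with any ranking, and do not assume that ranking holds in tissue. The evidence that K⁺ removal works through stronger signaling is indirect, and voltage or direct transporter effects may contribute. Measuring phospho-Akt and membrane potential in both baths would help distinguish them.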